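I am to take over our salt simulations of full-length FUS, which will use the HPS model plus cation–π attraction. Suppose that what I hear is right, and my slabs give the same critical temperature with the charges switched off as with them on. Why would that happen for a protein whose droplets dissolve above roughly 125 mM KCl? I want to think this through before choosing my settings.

I should expect that result. In this model at low-salt screening, FUS has a statistically indistinguishable critical temperature (Tc) with and without its Coulomb term, and even doubling the term achieves little. An ordinary salt scan would leave me almost nothing to turn down.

The reason is still an open question. The model may give charges too little weight. Alternatively, real salt may work through things the model leaves out, such as ion binding or screening of cation–π contacts. Matching Tc values can't separate those explanations.

Dropping the cation–π term would be a mistake, since plain HPS wrongly puts the Tc of the prion-like domain above that of the whole protein.

I can make Tc respond to electrostatics without settling the cause. Multiplying the Debye–Hückel prefactor by four, with the screening length untouched, lifts Tc by around 4% and keeps the whole protein above its domain. I'll describe that factor as empirical and adopt it for low salt, then reduce it to two at a model temperature of 400 K to mimic dissolution.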